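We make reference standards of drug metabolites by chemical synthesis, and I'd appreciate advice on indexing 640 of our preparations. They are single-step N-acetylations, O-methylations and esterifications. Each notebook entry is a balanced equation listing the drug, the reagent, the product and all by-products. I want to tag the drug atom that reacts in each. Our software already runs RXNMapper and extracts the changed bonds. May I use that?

Yes, go ahead with your existing software. RXNMapper is a concern when a record shows only a substrate and its metabolite. The added atoms then have no origin on the left, and the mapper may fill the gap with atoms from the substrate, producing false bond changes. Maximum common substructure alignment is a better starting point for such records.

Your entries are balanced and include the reagent. Every acetyl or methyl group in a product already has a source, so that gap does not exist. The mapper ranking for bare metabolite pairs does not carry over to these synthetic reactions and gives you no reason to switch.

Submit each complete equation, keeping the reagents and by-products in place. Compare the bonds on both sides of the mapped reaction, and tag the drug atoms whose bonds were formed or broken. Include symmetry-equivalent positions if your searches need them. Then look over a random handful and any low-confidence mappings, as you would for any automated annotation, and build the index.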